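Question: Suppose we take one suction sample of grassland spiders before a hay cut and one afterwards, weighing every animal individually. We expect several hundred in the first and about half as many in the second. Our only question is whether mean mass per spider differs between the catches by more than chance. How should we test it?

Best answer: The obvious method is to pool the animals and reshuffle them, which builds the yardstick from data that straddle a real change. Whatever the shuffle preserves then passes for chance. With catch sizes preserved, the shuffled data will reproduce the biomass lost through falling numbers, and anyone subtracting that as noise would understate the decline.

That will happen in your shuffles too, but it cannot affect your answer. You divide mass by the number caught, and random groups have the same expected mean whatever their size. So pool the weights, deal them into groups of the original sizes 9,999 times, and see how often the absolute difference in means reaches the observed one.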